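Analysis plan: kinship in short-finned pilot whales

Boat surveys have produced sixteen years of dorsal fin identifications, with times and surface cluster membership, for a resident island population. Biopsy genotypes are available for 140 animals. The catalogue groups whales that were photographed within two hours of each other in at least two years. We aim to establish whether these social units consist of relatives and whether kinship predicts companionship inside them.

Membership will be fixed only after annual review. The catalogue rule can gain links but cannot lose them, so it may combine converging units or matrilines that are frequently apart. Multiple links can connect such sets, defeating a check for lone bridges. Combining them can lower within-unit relatedness and strengthen the apparent preference for kin.

1. Catalogue units will be treated as provisional and reviewed blind to genotype.

2. For every unit and well-observed year, we will compute half-weight indices, 2x/(a+b). Here x is the number of days a pair shared a cluster, and a and b are their respective days identified.

3. Each annual network will be partitioned by eigenvector-based modularity, with values above about 0.3 suggesting subdivision. Assignments with absolute eigenvector values below 0.1 will be marked uncertain.

4. The deciding evidence will be a yearly table of days that subsets spent together and apart. A sustained progression from separation to almost continuous company will be recorded as a dated merger, with the original units kept separate. Irregular association will leave one unit with named modules. Because no validated threshold exists, kinship tests will use both pooled and split versions.

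5. Relatedness will be tested against shared membership by matrix permutation.

6. Where all adult females are genotyped, we will also test relatedness against periods clustered together divided by periods both animals were identified. Permutation tests will use two-hour and daily periods, treat zero denominators as missing, and exclude only pairs of mothers and their dependent calves. Small units will have little power.

7. Modules will be compared with genetic mother-offspring clusters. Any between-unit test will be rerun without merging pairs, since one pair can drive a correlation.

Support for this procedure is limited and comes from sperm whales, so our annual tables must show whether either pattern occurs here. Undivided networks from sparse years will not count as evidence of cohesion.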